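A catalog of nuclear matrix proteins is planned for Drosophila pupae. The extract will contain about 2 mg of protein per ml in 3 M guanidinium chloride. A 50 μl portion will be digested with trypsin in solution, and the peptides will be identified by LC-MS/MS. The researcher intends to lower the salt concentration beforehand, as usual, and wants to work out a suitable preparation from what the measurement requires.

Work backward from the data. Identifications come from peptide spectra, peptides come from cleavage, and cleavage requires active trypsin. What matters is therefore the composition of the liquid in which the enzyme meets the protein.

When an abundant fly matrix extract is headed for a Laemmli gel, guanidinium precipitates dodecyl sulfate in the wells. Qualitative work can still proceed without cleanup if the wells are flushed and the buffer changed early in the run. The protein is then digested in washed gel pieces, away from the original salt.

Here, digestion takes place in solution. There is no SDS to precipitate and no gel step to remove the guanidinium, which inhibits trypsin at 3 M. The researcher's usual preparation is right, and its amounts follow from the starting concentrations.

1. Take the 50 μl portion, which contains about 100 μg of protein, and make sure it is buffered near pH 8.
2. Reduce with 5 mM dithiothreitol for 30 minutes at 56 °C. Cool, then alkylate with 15 mM iodoacetamide for 30 minutes in the dark.
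3. Calculate the dilution. Salt is conserved, so the final volume equals the starting volume multiplied by the starting molarity and divided by the target molarity. For a target of 0.3 M, this is 50 × 3/0.3, or 500 μl. Bring the sample to that volume with 50 mM ammonium bicarbonate.
4. Add 2 μg of trypsin, giving an enzyme-to-protein ratio of 1:50 by mass, and incubate overnight at 37 °C.
5. Acidify to below pH 3 with trifluoroacetic acid and spin out any insoluble material.
6. Desalt the peptides on C18, dry them and redissolve them in the instrument's loading solvent.

Dilution protects the enzyme, and the final desalting keeps the remaining salt out of the mass spectrometer. Go ahead with the tenfold dilution and digest as planned.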